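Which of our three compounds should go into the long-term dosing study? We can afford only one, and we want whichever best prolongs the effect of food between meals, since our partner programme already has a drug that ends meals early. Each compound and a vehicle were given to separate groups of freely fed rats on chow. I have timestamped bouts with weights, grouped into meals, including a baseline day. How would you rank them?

The usual ranking uses the satiety ratio, the following interval divided by meal size, and it can favour a compound that merely shrinks meals. Rats often restart with food still in the gut. A rat adding 0.5 g to 1.5 g is as full as one eating 2 g from empty, yet an identical wait scores four times higher. The ratio also counts baseline waiting as an effect of food. Rank on the relationship between interval and fullness instead.

1. Reconstruct each rat's fullness x, starting at zero after a long baseline pause. With emptying dx/dt = −k√x, each bout starts at max(0, √(previous x_end) − k × gap/2)², where gap is the time since eating stopped. Add the bout's grams to obtain its x_end.

2. Use one k for all four groups. If x₀ grams are known to clear in time T, k = 2√x₀/T. Otherwise, choose the value that best predicts held-out vehicle intervals.

3. Pair every complete intermeal interval with fullness at its start. Carry fullness across lighting changes, but analyse the phases separately, as you would any fasted animals.

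4. Fit `interval ~ fullness * group + (1 | animal)`, with random slopes if estimable. Intercepts estimate baseline waiting, and slopes estimate extra delay per gram. Compare slopes and predicted intervals at matched fullness, with their uncertainty.

5. Check the lines against moving averages and compare prediction errors with the ratio's. Expect wide scatter and weaker dependence in darkness. See whether the ranking survives at 0.5 and 1.5 times k.

6. Run a logistic regression of whether each bout ends its meal on fullness and group. A compound acting only here resembles your partner's drug.

Advance the compound that most convincingly lengthens intervals at matched fullness. Fullness is only modelled, so measure emptying independently before claiming that the compound increases sensitivity to it.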